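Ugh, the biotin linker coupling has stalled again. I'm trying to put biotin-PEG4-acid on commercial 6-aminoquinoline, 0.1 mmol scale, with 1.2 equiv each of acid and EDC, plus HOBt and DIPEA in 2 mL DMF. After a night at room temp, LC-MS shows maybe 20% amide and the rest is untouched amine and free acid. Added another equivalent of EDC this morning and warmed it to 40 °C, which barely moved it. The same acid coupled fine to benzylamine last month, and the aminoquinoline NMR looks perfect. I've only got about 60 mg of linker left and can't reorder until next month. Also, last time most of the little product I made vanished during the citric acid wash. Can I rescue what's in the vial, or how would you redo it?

The vial is probably rescuable, since both partners are still there. 6-Aminoquinoline is a far weaker nucleophile than benzylamine, so the HOBt ester reacts slowly and eventually hydrolyzes. You need stronger activation and dry conditions.

First check that free acid still dominates after the extra EDC, because any N-acylurea (acid plus 155) is lost linker. Then try a tenth of the mixture with 1.5 equiv HATU, 3 equiv DIPEA and 2 equiv extra aminoquinoline at 40 to 50 °C. If the amide climbs within a few hours, treat the rest and leave it overnight. If it doesn't, leftover HOBt or water may be interfering, so recover the acid and product by reverse phase.

For a fresh run, I'd use TCFH and N-methylimidazole, which works well with poor anilines, and make the linker limiting. Dissolve 25 mg of dry acid (about 0.05 mmol), 11 mg of aminoquinoline (1.5 equiv) and 14 µL of N-methylimidazole (3.5 equiv) in 0.5 mL dry acetonitrile, with a little DMF if needed. Add 17 mg TCFH (1.2 equiv) last, stir at room temperature and check after an hour. Pilot it on 5 mg to protect your stock. The fallback is 2 to 3 equiv T3P with pyridine, warmed to 50 °C if necessary.

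Skip the aqueous workup either way. Citric acid protonates the quinoline, and the PEG and biotin then carry it into the water, which is almost certainly where your last batch went. Dilute the reaction with water, load it directly onto C18 and elute with a water/acetonitrile gradient. Alternatively, strip the solvent and run silica with 5 to 15% MeOH in DCM.

If you kept that citric acid wash, bring it to pH 8 and pass it through a C18 cartridge, then elute with methanol to recover the product.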